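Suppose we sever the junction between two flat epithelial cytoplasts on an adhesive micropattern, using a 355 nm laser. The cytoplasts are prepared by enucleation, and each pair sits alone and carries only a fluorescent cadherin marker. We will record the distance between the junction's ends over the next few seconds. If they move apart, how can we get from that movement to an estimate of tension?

Read the separation as recoil and use its initial speed as a relative measure of tension. Before the cut, the junction pulls its ends together with tension T, balanced by the surrounding material. Cutting removes that pull.

Let x be the increase in separation, k the effective stiffness of the surroundings and η the effective drag. Inertia is negligible, so η(dx/dt) + kx = T. With x = 0 at the cut, the solution is x(t) = (T/k)(1 − exp(−t/τ)), where τ = η/k. The initial speed is therefore T/η.

This derivation assumes that the junction is what was cut. That assumption becomes doubtful in the fly amnioserosa, where occasional outward movement correlates with cutting an underlying nucleus. Your cytoplasts have been enucleated, however. They contain no nucleus to strike and none to bulge beneath a junction and stretch it, so the cadherin marker is sufficient.

Fit each trace to x(t) = A(1 − exp(−t/τ)), and report A/τ as the initial recoil speed, proportional to junctional tension for a given drag.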